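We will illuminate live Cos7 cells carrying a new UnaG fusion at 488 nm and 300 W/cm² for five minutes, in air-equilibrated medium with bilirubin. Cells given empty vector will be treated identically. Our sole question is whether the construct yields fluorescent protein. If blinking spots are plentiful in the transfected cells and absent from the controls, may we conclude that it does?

Autofluorescence is the obvious objection, and the matched controls answer it. The proposal does combine intense light with aerated, living cells, where oxidation shortens emission and probably causes injury. With UnaG, many molecules then escape detection and intracellular movement can freeze, which is why localization movies normally call for an oxygen scavenger alongside bilirubin.

To mislead, however, those effects must bear on the claim, and this claim concerns neither molecule numbers nor movement. Shorter flashes could hide a working protein, but cannot create a signal confined to cells carrying it. A frozen cell that displays that signal has still made the protein. The conclusion would be sound. Proceed in the proposed medium, with the same acquisition and detection settings for both groups.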